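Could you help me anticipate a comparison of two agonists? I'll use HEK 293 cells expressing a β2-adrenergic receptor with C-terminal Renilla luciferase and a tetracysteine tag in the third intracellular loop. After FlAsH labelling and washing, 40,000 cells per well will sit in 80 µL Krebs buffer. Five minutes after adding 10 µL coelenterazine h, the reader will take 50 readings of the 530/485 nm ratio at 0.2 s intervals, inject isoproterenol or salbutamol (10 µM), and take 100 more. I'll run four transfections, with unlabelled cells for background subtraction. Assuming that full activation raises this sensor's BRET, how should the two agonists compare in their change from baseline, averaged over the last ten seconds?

Let's put the timings side by side. We record ten seconds of baseline and twenty seconds after injection, so our average covers seconds 10 to 20. Injection can briefly disturb the ratio by moving the liquid surface, but that should settle within a second or two. It would have to last roughly ten times longer to affect our window. Any lasting dilution offset should be shared by both agonists at equal injection volumes, and a buffer injection would measure it.

Now we check whether binding keeps up. Taking 10 µM as the final concentration, and rough dissociation constants of a few hundred nanomolar for isoproterenol and 1 to 2 µM for salbutamol, we get above 95% and about 85 to 90% occupancy. Binding and the conformational change should take a few seconds at most, including mixing. Even a million receptors per cell gives under 0.1 pmol per well against about 1,000 pmol of ligand, so nothing is depleted. Coelenterazine decay over thirty seconds is modest and largely cancels in the ratio.

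Both drugs therefore occupy most receptors, and the difference comes down to efficacy. Salbutamol is a partial agonist. It can match isoproterenol in an amplified cAMP assay, but this sensor reports receptor conformation directly, so receptor reserve will not hide the gap.

We should expect isoproterenol to give the larger BRET increase and salbutamol a smaller one, as a rough guess a third to a half as large. The absolute changes will be small, so salbutamol's may sit close to baseline.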